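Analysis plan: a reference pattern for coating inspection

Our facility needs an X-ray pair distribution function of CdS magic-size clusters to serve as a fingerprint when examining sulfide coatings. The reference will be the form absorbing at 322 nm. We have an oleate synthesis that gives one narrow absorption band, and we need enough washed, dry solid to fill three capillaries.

We will synthesize the reference from cadmium phenylacetate. Washing can turn some oleate-capped clusters into ordinary quantum dots, whose longer-range order would become part of our fingerprint. Support for phenylacetate is qualitative and varies between laboratories, so we will compare absorption before washing, after each wash, after drying and after scattering. A shifted peak or new longer-wavelength absorption disqualifies the batch.

Even dry, this isomer can become the 311 nm form at 15 °C. We will time that conversion, control temperature from vacuum drying through storage and exposure, and measure promptly.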